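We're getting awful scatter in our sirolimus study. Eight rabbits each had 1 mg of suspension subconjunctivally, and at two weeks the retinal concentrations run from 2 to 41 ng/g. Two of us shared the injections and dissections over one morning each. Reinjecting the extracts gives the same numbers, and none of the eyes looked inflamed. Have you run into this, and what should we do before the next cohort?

My best bet is carryover from the depot during dissection, a recognized problem with suspensions. A rabbit retina weighs under about 100 mg, so your highest result represents only around 4 ng from a 1 mg dose. A speck would do it.

First, sort the results by who injected, who dissected, and dissection order. A split by person or morning points to handling, although you can't separate those two, and eight animals will only give a hint. Then consider these causes in order:

1. Crystals may be reaching the retina on instruments or fluid. Remove the depot first, rinse the globe, change gloves and tools, and open it from the opposite side. Test this by injecting a cadaver eye and dissecting it immediately in your usual way, since any retinal drug will be carryover.
2. The retained dose may vary through settling, reflux or placement. Have each person expel three doses into vials for assay, and assay any saved depots, where low recovery alongside low retinal levels suggests a dosing problem. Resuspend before every eye, use 25 to 50 µL at one agreed site, and hold the entry closed for 30 seconds.
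3. You may be sampling different tissue. Levels fall steeply away from the depot, and both choroid and blood can add sirolimus. Take the whole retina or a fixed punch, and record any pigment or blood.
4. Extraction may vary, since reinjection only checks the instrument. Re-extract leftover homogenate from the highest and lowest samples, adding internal standard at the start and keeping everything cold and dark.

I'd run the cadaver and vial checks before dosing more rabbits. For the next cohort, have one person do all the injections and one all the dissections, and save the depot, choroid, fellow retina and whole blood. Two- to threefold variation is unsurprising by this route, so if that much remains, increase the group size and analyze log concentrations.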